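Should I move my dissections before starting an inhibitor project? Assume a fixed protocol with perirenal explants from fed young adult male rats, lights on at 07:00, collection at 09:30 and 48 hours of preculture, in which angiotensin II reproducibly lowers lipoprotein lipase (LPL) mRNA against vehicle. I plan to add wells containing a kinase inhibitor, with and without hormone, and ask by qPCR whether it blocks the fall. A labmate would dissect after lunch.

Best answer: Stay with 09:30. Collection time becomes a concern when you don't know whether your tissue can respond. In perirenal explants from fed male rats, angiotensin II lowers LPL mRNA when fat is taken six or twelve hours after lights-on, but not detectably when it is taken at lights-on or mid-dark. A 12-hour fast also removes the response. For someone starting from nothing, fed rats at 13:00 would be the default in your room.

Your protocol already gives reproducible suppression against vehicle, and that is the response your inhibitor experiment needs. Mid-morning collection isn't established in general, and it is unsettled whether the hour still matters after about two days in culture. Your assay doesn't resolve either question, but you don't need them resolved to use it.

Split each rat's fat among vehicle, hormone, inhibitor alone and inhibitor plus hormone. Then compare the hormone's effect with and without the inhibitor. Keep the food access, the 48-hour preculture and the collection time as they are, and start the project.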